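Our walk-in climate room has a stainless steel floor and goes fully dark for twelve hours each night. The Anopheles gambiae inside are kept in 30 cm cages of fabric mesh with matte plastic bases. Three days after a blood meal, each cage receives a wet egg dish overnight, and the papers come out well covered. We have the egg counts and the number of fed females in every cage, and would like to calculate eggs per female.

Start from where the eggs can go. If n fed females lay an average of m eggs each, and L eggs land outside the dish, the count on the paper is E = n × m − L. Hence m = (E + L) ÷ n, and the usual ratio is sound whenever L is small.

L becomes a concern when females fly freely in a large, dark cage with a reflective floor. They then often lay on the metal, probably because it looks like water and the dish is a tiny, unlit target. That arrangement calls for a dim lamp on the dish all night, with the dish near the resting shelter.

These females, however, are confined to 30 cm cages with matte bases. They cannot reach the room's steel floor, and the dish is always a short flight away. The papers are also well covered already. It is reasonable to treat L as negligible, which leaves m = E ÷ n. No lamp or floor correction is needed, and the usual routine stands.

1. Record the number of blood-fed females in each cage.
2. On the third day after feeding, put in the dish before dusk, with a soaked sponge beneath the filter paper to keep it wet.
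3. Let the room go dark on its normal schedule.
4. Take out the dish in the morning and count its eggs.
5. Divide that count by the number of fed females. For example, 3,000 eggs from 50 females would give 60 eggs per fed female.
6. Average the cage values and report their spread, treating each cage as one replicate.
7. If viable output is also wanted, score hatching in about 200 eggs after three days and multiply m by the fraction hatched.

Report the result as eggs laid per fed female on that night, since the denominator includes any females that did not lay.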